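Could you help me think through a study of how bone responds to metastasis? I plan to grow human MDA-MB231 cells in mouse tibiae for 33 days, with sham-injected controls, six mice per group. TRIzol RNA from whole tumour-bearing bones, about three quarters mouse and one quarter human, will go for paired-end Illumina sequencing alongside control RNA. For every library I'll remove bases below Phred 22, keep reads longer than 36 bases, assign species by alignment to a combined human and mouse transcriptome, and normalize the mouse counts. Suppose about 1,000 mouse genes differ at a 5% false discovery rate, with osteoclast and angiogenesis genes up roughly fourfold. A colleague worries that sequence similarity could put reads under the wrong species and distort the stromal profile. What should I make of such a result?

If this result were wrong despite clean controls, I would look first at species assignment. Sham bones contain no human RNA, so they cannot reveal human reads leaking into mouse counts, and any leakage would look like induction by the tumour.

How much could leak? Human and mouse coding sequences are roughly 85% identical, and untranslated regions diverge more. Even a 37-base read typically carries about five distinguishing bases, and most read pairs will carry many more. Because both transcriptomes compete in the alignment, the correct species should nearly always win, while identical stretches give ties that can be discarded. For a gene expressed equally in both species, even misassigning every human read would raise the mouse count by only a third. At an illustrative 1% leakage, a false fourfold rise would need roughly 900-fold higher relative expression in the tumour. That could affect an occasional gene nearly silent in bone, but I cannot see it producing 1,000 changes, especially in osteoclast markers.

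I also wonder about cell composition. Whole-bone RNA reflects both the number of cells and their activity, so more osteoclasts and less marrow could explain a substantial part of the rise. That is still a host response, although it does not demonstrate fourfold induction per cell.

I would accept the result as a real bone response, consistent with the osteolysis and angiogenesis expected from these cells. I would exclude species-ambiguous pairs and proceed as planned, since sequence similarity is unlikely to distort the overall profile.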